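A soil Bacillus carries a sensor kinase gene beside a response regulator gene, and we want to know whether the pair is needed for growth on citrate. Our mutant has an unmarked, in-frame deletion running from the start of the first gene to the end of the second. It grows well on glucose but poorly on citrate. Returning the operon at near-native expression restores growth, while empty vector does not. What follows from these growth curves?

Start with what produces a mutant's curve. Its departure from the wild type can have three sources: the lost signalling, the activity of any partner left behind, and accidents of construction.

The second source matters when only one gene of a pair is removed. A remaining kinase may phosphorylate other regulators, or a remaining regulator may collect phosphate elsewhere with no kinase to switch it off. Complementation would then correct the first two sources together and could not separate them.

This deletion spans both genes, so neither protein remains and the second source is zero. Only lost signalling and construction accidents are left, and ordinary complementation separates those, because returning the operon should not repair an unrelated mutation or a damaged neighbour.

The usual analysis therefore applies. Estimate growth rates from independent cultures grown together, with empty vector in the wild type and mutant. Calculate mutant minus wild type and complemented minus mutant, each with a confidence interval. A clear defect with rescue shows that the system is required for normal growth on citrate under these conditions.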